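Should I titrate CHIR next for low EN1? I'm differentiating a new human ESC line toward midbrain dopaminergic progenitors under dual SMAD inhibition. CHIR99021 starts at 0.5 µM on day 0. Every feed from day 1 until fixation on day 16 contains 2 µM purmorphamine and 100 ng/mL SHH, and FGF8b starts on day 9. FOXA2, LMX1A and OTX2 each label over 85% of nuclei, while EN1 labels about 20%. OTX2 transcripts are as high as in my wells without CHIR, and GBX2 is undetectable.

Yes, titrate CHIR. This staining pattern can arise when purmorphamine is removed after about a week, because FOXA2 becomes widespread while EN1 can still benefit from Hedgehog stimulation. Your cells receive it right up to fixation, so that explanation does not apply. Leave that part of your recipe alone.

Your transcripts suggest too little WNT activity, which leaves cells too anterior. Try starting concentrations of 0.5, 0.7, 0.8, 1.0 and 1.2 µM in parallel, with the same plating density, other factors and day 16 endpoint. Look for a dose at which OTX2 transcripts dip modestly without GBX2 appearing. Around 0.8 µM is a reasonable first guess, although lines vary.

Within that window, pick the dose giving the largest share of nuclei positive for both EN1 and LMX1A, with FOXA2 maintained. Make sure those cells still stain for OTX2 and that KROX20 stays low, since too much CHIR can produce hindbrain, whose anterior part also expresses EN1. Confirm your choice in independent differentiations before scaling up.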